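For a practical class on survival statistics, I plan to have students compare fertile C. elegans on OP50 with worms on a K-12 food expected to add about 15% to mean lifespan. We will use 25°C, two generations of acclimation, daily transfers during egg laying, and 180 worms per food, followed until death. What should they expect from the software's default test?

Most people would worry about offspring being mistaken for the original adults, but your daily transfers take care of that.

I would look instead at how one statistic summarises an entire life. An effect confined to one portion fades when added to portions that are unchanged or move the other way. Seedlings transferred to fluridone, for example, branch more on old root and less on new root, so the total may barely move.

Your portions are ages. At 25°C, diet mainly changes deaths before about day 10 of adulthood, and the curves later converge or cross. The default, usually logrank, may well be nonsignificant, teaching the class that a real difference doesn't exist.

Specify the early-weighted generalized Wilcoxon test in the handout beforehand (`rho = 1` in R's `survdiff`), with logrank reported alongside. Have students give the difference in Kaplan-Meier mean lifespan and its confidence interval, since a logrank p-value cannot tell them how small the effect is.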